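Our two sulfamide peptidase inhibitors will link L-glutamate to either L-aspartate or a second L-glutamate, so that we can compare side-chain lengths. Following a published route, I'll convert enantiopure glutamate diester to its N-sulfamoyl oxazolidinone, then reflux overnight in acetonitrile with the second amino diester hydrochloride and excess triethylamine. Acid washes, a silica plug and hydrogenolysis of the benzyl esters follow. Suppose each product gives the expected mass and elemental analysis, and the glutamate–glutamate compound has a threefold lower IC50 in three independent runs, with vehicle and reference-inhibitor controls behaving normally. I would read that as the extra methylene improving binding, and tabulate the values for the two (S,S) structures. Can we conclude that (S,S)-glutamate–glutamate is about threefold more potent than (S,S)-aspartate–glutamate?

The conclusion requires both a real potency difference and correct structures for the materials tested. Three independent runs with normal controls support a threefold difference, provided the scatter is modest. Correct elemental analyses exclude enough salt or water to cause a weighing error of that size. Trace palladium could escape that analysis, but is chiefly a concern if inhibition requires high compound concentrations.

Mass and elemental analysis cannot distinguish stereoisomers, however, so the (S,S) assignments rest entirely on configuration surviving the route. Brief acid washes, silica and benzyl hydrogenolysis offer no ready path to inversion. The coupling is less secure. A sulfamoyl oxazolidinone bearing an NH can lose oxazolidinone under base to give a transient N-sulfonylamine, R–N=SO₂. This places a strongly electron-withdrawing group on a glutamate α-carbon that already carries an ester, making its proton more labile. Both amino ester units also spend the night near 82 °C with excess triethylamine. Partial epimerization is therefore a credible risk, although its extent is unknown. Publication of the route does not establish stereochemical purity in these batches, and a silica plug is unlikely to separate diastereomers.

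Such epimerization need not cancel in the comparison. Aspartate and glutamate esters can epimerize at different rates, and peptidases usually discriminate strongly between configurations. Moreover, inverting either centre of the symmetrical compound gives the same meso isomer, which retains an L-glutamate, whereas inverting the glutamate centre of the mixed compound leaves none. If only (S,S) were active, samples containing 90% and 30% of it would give the whole threefold difference. A smaller imbalance would distort the ratio, and an active epimer could shift it either way.

The stated results would therefore show that one preparation is threefold more potent, but would not yet establish this for the (S,S) structures or credit the methylene. Before tabulating, both products should be examined by chiral HPLC, using deliberately prepared stereoisomer mixtures to demonstrate resolution. The values can be assigned to (S,S) if both prove essentially single isomers, and otherwise should be remeasured on the purified isomers.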